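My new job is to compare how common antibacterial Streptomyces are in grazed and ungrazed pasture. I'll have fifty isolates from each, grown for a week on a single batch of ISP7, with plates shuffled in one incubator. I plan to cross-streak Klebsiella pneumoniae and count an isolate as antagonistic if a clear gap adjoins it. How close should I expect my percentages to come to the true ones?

The obvious worry is that culture conditions will differ between the groups, but one batch of agar and shuffled plates take care of that.

I'm less comfortable that my definition admits only one appearance of success. When a search recognises just the standard form, its misses all belong to the other forms, and its hits seem to prove that the standard is universal. Gene editors meet this when they look for Cas9 guides only beside its favourite DNA motif, overlooking potentially useful ones beside a motif it recognises weakly.

My favourite motif is the adjoining gap. With these organisms on ISP7 there is another form, sparsely documented and unexplained, in which the indicator grows near the producer and fails farther along. Each such isolate would count as negative. My percentages may therefore be too low, and if one pasture has more of these isolates, I could report an ecological difference that isn't there.

Since a missing gap doesn't prove that activity is missing, I'll score each streak from end to end. I'll apply the indicator evenly by swab at 0.5 McFarland, because a small loop runs out of cells and imitates distant inhibition. Producer-free plates of the same batch and age must grow evenly, and variation among them will set how much thinning counts. I'll total the empty and impaired lengths separately, repeat any distant zones with fresh inoculum, and include those that recur in my count of antagonists.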